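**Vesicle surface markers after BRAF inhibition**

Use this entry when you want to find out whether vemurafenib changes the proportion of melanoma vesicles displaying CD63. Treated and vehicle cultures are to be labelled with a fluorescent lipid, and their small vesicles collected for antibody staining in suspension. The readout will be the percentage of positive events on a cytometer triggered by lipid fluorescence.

1. Use 1 × 10^7 labelled vesicles per tube, because input can alter the CD63 percentage and mimic a drug effect.
2. Stain in 100 µL with 10 µg/mL anti-CD63 for 45 minutes at room temperature, before fixation. In 25 µL, one antibody at least misses about three quarters of the detectable positives on some melanoma vesicles.
3. Do not trust a titration plateau, since doubling that antibody brings no significant recovery.
4. Compare both volumes at equal input and antibody concentration before scaling down. Unless they agree, keep treated and vehicle samples at 100 µL.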